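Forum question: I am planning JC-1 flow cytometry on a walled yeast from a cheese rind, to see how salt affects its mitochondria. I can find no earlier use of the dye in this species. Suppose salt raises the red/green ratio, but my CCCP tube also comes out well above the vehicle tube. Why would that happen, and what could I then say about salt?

Best answer: CCCP should depolarize mitochondria, yet it can raise this ratio in one strain of the walled alga *Prototheca wickerhamii*. Nobody knows why. Poor dye loading or a failure to track potential are only guesses, and your yeast may have a different problem. Either way, a wrong-way control means the assay cannot establish direction. Don't invert the scale, since the dye may not be reporting potential. Keep vehicle and CCCP in every run. Unless CCCP clearly lowers the ratio, report both shifts and call salt's effect at most a possible mitochondrial perturbation of unknown direction.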